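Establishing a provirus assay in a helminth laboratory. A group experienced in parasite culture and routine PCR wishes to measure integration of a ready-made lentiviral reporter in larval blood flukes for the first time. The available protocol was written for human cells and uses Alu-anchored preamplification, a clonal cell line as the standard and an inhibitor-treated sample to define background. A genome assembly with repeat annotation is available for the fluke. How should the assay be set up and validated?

Keep the nested design, but replace Alu with fluke repeats, define background with heat-inactivated vector and treat the result as a relative measure. In Schistosoma mansoni, the retrotransposons SR1 and SR2 are suitable anchors. Choose three or four abundant, dispersed families from the annotation and design primers to conserved regions in both orientations. Pair these with a tagged vector primer, starting with 100 ng of purified DNA, 20 cycles and a three-minute extension, then dilute tenfold for nested probe qPCR. Normalise to a single-copy fluke gene.

The human clone cannot calibrate this because its proviruses have human flanks, although it remains useful for total vector copies. Instead, aliquot DNA from one large transduced batch and dilute it in untransduced fluke DNA to establish linearity and compare plates.

Run every sample without repeat primers too, since unintegrated cDNA is copied linearly. Include untransduced larvae, fluke DNA spiked with vector plasmid, and larvae given a matched vector dose heated at 65°C for two hours. Treat both active and heated stocks with DNase beforehand. Antiretrovirals can leave the provirus signal undiminished in intact schistosomula, so subtracting an inhibitor-treated background could erase real integration. Sensitivity may vary with drug and species, so keep any inhibitor group exploratory.

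Keep anchors that consistently give signal about three cycles ahead of the no-anchor control and clearly above heated vector across three larval batches, and sequence products to confirm LTR ends joined to fluke DNA. If none passes, use linker-mediated PCR and junction sequencing. Open first-round tubes away from the setup bench, because carryover readily mimics integration.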